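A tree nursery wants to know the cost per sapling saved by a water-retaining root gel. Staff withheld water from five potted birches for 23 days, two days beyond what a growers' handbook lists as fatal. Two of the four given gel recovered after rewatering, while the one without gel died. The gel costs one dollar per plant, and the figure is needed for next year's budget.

The usual calculation gives two dollars per sapling saved, but it assumes that no untreated birch survives.

Let untreated saplings survive with probability b and treated ones with probability t. Each dollar saves t − b saplings, so each rescue costs 1/(t − b). All n controls die with probability (1 − b)^n. Setting this to 0.05 gives the upper limit b = 1 − 0.05^(1/n), or 95% for one control. The handbook's claim may be equally thin, so the gel might save nothing.

Before budgeting, randomize equal groups, about 26 each to distinguish 90% survival from 50%.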